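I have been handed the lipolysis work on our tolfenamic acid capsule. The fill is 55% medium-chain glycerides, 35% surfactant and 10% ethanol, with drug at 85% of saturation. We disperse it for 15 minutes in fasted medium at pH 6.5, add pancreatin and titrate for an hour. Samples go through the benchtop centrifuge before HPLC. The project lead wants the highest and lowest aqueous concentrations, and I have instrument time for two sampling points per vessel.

What catches my eye is the medium-chain lipid carrying nearly all the drug it can hold. It will disperse finely and digest fast. Fine droplets stay in our supernatant, so their drug counts as aqueous, and I should expect the high value before digestion starts.

Once pancreatin goes in, drug can drop into a dense oil and some precipitate within minutes, then partly return. If I took the 60-minute sample as my low, I could be measuring the recovery.

So I will sample just before adding enzyme and about 5 minutes afterwards, inhibiting lipase immediately. Both tubes get 9,800 g for 15 minutes at 37 °C, and I must keep the tip clear of the oil above the pellet. I also need an unspun total, corrected for enzyme and titrant volumes, to calculate 100 × aqueous / total.

This timing rests on one acid and its salts. I will ask for a pilot covering dispersion and 5, 10, 15, 30 and 60 minutes, and move my low sample if it points elsewhere.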